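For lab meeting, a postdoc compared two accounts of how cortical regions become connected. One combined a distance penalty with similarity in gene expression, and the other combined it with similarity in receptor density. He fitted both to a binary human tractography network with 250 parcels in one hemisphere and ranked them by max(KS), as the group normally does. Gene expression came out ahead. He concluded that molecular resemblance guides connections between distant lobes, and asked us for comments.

His conclusion concerns distant partners, but his ranking is driven largely by neighbouring ones. Relocating short connections while preserving their length disrupts clustering and quickly raises max(KS). Doing the same to long connections shifts the hubs further, yet raises the score less. Either model could thus score well with almost every long tract wrong.

The priority is a direct test at long range. For connections over about 90 mm, he should report the share of real ones that each model finds and the share of its own that are spurious, alongside the same figures for shorter connections. A rank correlation of parcel degrees will show whether the hubs agree.

He should then group all parcel pairs into 10 mm distance windows. Within each, he should take the quarter that the rule considers most probable and compare their connection rate with that of the whole window. If distant windows show no advantage, the rule needs changing.

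Finally, he should fit distance alone, and distance with similarity between spatially smoothed random maps. Such maps can score as well as biological ones, so a molecular explanation must outperform them.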